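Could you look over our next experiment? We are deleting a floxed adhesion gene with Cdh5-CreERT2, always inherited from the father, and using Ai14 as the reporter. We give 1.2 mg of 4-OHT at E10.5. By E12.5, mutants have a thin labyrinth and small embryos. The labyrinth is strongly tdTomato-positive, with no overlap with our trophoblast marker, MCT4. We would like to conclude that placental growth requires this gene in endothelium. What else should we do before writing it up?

Your only trophoblast marker, MCT4, identifies the very layer this driver spares, syncytiotrophoblast II. Expect your pulse to label MCT1-positive syncytiotrophoblast I and sinusoidal giant cells, probably because they express Cdh5. Paternal inheritance offers no protection, since trophoblast comes from the conceptus. Your phenotype could therefore include a trophoblast defect.

First, examine tdTomato, MCT1, and MCT4 together on the confocal, with Endomucin on neighboring sections. Look for red trophoblast beside maternal blood, then a reporter-negative MCT4 band, then red endothelium. Support for this pattern is limited, so verify it in mutants and Cre-positive controls.

Second, score the red fraction of each independently identified population, using length or area for syncytia. Measure vessels from Endomucin, because red area includes trophoblast.

Third, and most important for your claim, test for loss of the protein or floxed exon in both trophoblast and endothelium. Ai14 switches on so easily that it cannot prove your gene was deleted. If trophoblast has lost the gene too, report that either compartment could contribute to the growth defect.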